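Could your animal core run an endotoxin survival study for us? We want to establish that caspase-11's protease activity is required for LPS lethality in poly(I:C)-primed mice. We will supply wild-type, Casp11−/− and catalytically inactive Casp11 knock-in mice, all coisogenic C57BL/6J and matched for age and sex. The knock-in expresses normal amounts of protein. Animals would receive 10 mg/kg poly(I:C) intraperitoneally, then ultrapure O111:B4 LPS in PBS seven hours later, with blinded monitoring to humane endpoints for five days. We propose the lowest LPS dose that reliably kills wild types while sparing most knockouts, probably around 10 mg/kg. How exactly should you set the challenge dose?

The challenge must fall in a range where death depends on caspase-11. Poly(I:C) induces caspase-11 through interferon signaling and sensitizes mice to LPS, so doses taken from unprimed animals could be excessive. TLR4 remains intact in all three genotypes, and a sufficiently strong challenge could kill through inflammation that does not require caspase-11. The proposed requirement that most knockouts survive already guards against this.

Other confounders appear small. The coisogenic background removes concern about the defective Casp11 allele carried by 129 strains, ultrapure LPS limits stimulation by contaminants, and normal protein abundance makes the knock-in a fair test of catalysis. A dose near the lethal threshold might let a partly active protein appear fully protective, but reliable wild-type lethality and a concurrent knockout group still support a conclusion of requirement at that challenge. Raising the dose further would risk obscuring the comparison.

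What remains uncertain is the number itself, since potency varies with LPS lot and animal facility. A small pilot should use wild types and knockouts, about five of each per dose, with the exact priming schedule and humane endpoints. Start at 10 mg/kg and move in roughly twofold steps, downward if all wild types reach the endpoint and upward if too few do. Knock-ins should stay out of this selection so that their outcome cannot influence it.

The proposed rule is very likely sound, and the study can go ahead under the approved animal protocol. Choose the lowest dose bringing about 90% or more of wild types to the endpoint while sparing most knockouts, then fix it for fresh, concurrent cohorts of all three genotypes using the same reagent lots. Knock-in survival resembling that of the knockouts would support a requirement for protease activity.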